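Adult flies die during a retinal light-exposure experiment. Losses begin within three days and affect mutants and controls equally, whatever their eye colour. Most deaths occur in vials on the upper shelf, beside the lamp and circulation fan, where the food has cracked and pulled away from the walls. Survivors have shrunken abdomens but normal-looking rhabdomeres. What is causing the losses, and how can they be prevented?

Your flies are almost certainly dehydrating. Cracked food and shrunken abdomens point to drying by the fan, probably worsened by lamp heat.

1. Move vials out of the direct airflow and add water trays, aiming for 60 to 70% humidity.
2. Measure temperature inside a dummy vial after several hours of illumination. If it exceeds 25°C, move the lamp back or use LEDs.
3. Provide fresh, deep food and flip every one to two days.
4. Rotate vial positions daily, and recheck light intensity after rearranging so the dose stays the same.

Trial this with controls for four days, weighing fly-free food vials daily to reveal any remaining dry spots. Then restart with fresh flies, since the survivors are a stressed, selected group.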